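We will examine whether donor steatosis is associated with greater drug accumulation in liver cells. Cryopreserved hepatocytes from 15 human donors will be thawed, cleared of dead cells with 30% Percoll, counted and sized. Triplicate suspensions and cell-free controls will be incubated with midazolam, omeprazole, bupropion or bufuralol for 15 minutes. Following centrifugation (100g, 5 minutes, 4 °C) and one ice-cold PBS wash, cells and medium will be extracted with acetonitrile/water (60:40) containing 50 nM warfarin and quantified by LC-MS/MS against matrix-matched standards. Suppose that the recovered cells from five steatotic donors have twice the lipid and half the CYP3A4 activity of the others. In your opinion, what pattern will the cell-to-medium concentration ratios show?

I expect modestly higher ratios in the steatotic donors, generally by less than twofold. Midazolam should show the clearest increase and omeprazole little, with bupropion and bufuralol probably between them.

Extra fat provides more space for lipophilic, uncharged drug to dissolve in, which favours midazolam. Bufuralol and bupropion are bases whose accumulation also reflects membrane binding and lysosomal trapping, neither of which need rise with triglyceride. Omeprazole is more polar. With five donors against ten, the smaller increases may be lost in donor variation.

Could the ratios still be changing at 15 minutes, especially with unequal CYP3A4 activity? That would require exchange across the membrane to be slow. All four drugs are highly permeable and should distribute into suspended cells within a few minutes, roughly. Metabolism then lowers cell and medium concentrations together, leaving their ratio nearly steady, and you measure both. Halving CYP3A4 activity will therefore leave more midazolam in both compartments while having little effect on the ratio. The 15-minute incubation is suitable for this comparison.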